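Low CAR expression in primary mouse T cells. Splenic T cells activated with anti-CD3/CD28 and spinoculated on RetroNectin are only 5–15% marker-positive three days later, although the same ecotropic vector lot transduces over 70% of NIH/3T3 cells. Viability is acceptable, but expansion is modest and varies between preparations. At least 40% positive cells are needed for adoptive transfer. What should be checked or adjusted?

Suboptimal activation is likeliest, since gammaretroviral vectors need dividing cells and expansion is modest. Stimulate purified T cells at 1 million/mL with beads at 1:1, 100 U/mL IL-2 and fresh 50 µM 2-mercaptoethanol. Compare transduction at 24 hours, 48 hours and both, checking for large CD25-positive blasts.

Next is dose, because 70% on permissive 3T3 cells can conceal a mediocre titre. Titrate by dilution, preload fresh or concentrated supernatant onto RetroNectin-coated, non-tissue-culture-treated plates (2,000 g, two hours, 32°C), then add cells.

Run a GFP-only vector alongside. If only that works, suspect CAR vector titre, promoter or toxicity, and consider an MSCV backbone. If positivity stays below 40%, enrich by marker and expand in IL-7 and IL-15 before transfer.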